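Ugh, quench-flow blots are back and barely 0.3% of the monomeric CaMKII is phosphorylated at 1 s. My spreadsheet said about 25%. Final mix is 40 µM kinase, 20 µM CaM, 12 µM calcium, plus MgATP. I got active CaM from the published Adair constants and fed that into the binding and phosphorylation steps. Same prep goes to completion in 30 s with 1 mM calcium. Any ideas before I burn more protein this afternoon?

The likeliest culprit is the Adair step, which can overpredict phosphorylation by enough to explain your gap. It needs free calcium, and your 20 µM CaM has 80 µM of binding sites to deplete your 12 µM. Even perfect packing would give only 3 µM fully loaded CaM, enough for 7.5% of the kinase. It also assumes instant equilibrium, but the C-lobe fills slowly and the N-lobe releases calcium quickly, so both are rarely full together. Monomers phosphorylate each other, with both partners needing CaM, so the rate falls steeply. Your 1 mM result suggests the protein is fine.

Before using more, model each lobe with explicit on and off rates, conserving calcium, CaM and kinase. Let partly loaded CaM bind kinase and then bind calcium more tightly, or you'll undershoot, since it mostly finishes loading there. Keep phosphorylation bimolecular, with pairs reacting at about 1 per second with full CaM and 10 to 20 times slower with one loaded lobe. If the prediction drops to around 0.3%, you have your explanation.

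If you wanted 12 µM free, use about 5 mM HEDTA, calculate the added calcium with MaxChelator allowing for magnesium, ATP and pH, then add what the proteins will bind. Verify with a calcium electrode or low-affinity dye.

For this afternoon, I'd run 1 s shots at 12, 40, 80 and 1,000 µM total calcium. A steep rise supports incomplete loading. If even the highest stays low, try 0.3, 3 and 10 s there, since completion at 30 s doesn't establish the initial rate.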